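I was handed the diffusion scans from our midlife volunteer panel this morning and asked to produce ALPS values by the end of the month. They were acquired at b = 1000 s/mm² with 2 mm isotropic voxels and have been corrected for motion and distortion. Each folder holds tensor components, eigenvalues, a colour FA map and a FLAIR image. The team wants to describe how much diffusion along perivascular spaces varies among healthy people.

What else could make this number vary? I will be computing (Dxx,proj + Dxx,assoc)/(Dyy,proj + Dzz,assoc), so anything that eases left–right diffusion counts, including axons running that way. I cannot exclude those by picking a pure colour or checking the eigenvector, since both reflect the majority of fibres. FA will barely help.

Is it enough to matter? With crossing fraction f in both regions, a simple model says measured = true + f × (r − true), where r is the crossing fibres' axial-to-radial diffusivity ratio. Supposing a true index of 1.5, r = 4 and f = 0.05, I would read about 1.63. That is as large as a disease effect, so I need to see crossings before I draw.

First, I will calculate λ2/λ3, the middle eigenvalue over the smallest. A crossing population should spread these two apart.

Second, I will duplicate each colour map and set everything above 1.8 to black. As the threshold has limited support, I will try a few scans, confirm that it catches familiar crossings and leaves coherent tracts, and then hold it constant.

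Third, I will open both maps under coded names and select the slice at the lateral ventricle bodies where the blue projection and green association bands are most distinct.

Fourth, I will draw four 2 × 2 voxel regions on the blackened version, one per band per hemisphere. Any that includes a black voxel or a FLAIR lesion gets moved.

Finally, I will draw a fresh set independently on the untouched maps and hand over both indices. I expect the adjusted set to be lower and probably tighter.

My covering note must say that small fractions and angles under about 50° go undetected. Also, λ2/λ3 is so close to ALPS that some reduction is automatic, and real perivascular signal could be lost. I will not present either column as glymphatic function.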